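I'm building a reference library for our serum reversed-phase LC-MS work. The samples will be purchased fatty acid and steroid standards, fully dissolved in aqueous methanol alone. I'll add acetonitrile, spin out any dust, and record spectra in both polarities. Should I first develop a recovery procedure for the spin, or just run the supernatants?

Keeping only one fraction is risky when the target can leave in the other. Small batches of cargo-loaded vesicles, for instance, can lose nearly all their signal in a cleanup spin, probably because few are recovered. In serum, hydrophobic compounds like yours are thought to sink with their carrier proteins, which probably explains why 1% formic acid, added before acetonitrile, strengthens their extracts' signals.

That route needs protein, though, and your tubes contain only standards and solvent. There is no carrier to bind them and no protein pellet to take them away. Take your second option: add acetonitrile directly, spin as usual, and record the spectra, with no acid pretreatment.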